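A sparse plate seems to mean few living bacteria. With Pseudomonas aeruginosa, it can instead mean that the sample sat briefly in buffered saline before reaching rich agar containing triclosan. The cells are alive and normally resist the compound, but many form no colony, for reasons unknown.

Rat visceral fat can mislead too. Angiotensin II lowers expression of a fat-processing enzyme in tissue collected around midday, but apparently not at lights-on, probably because a relay protein is then scarce. Both assays report on the sample's past along with its capabilities.

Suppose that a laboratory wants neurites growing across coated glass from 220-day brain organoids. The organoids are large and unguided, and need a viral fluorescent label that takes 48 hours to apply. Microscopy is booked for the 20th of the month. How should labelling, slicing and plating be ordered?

Labelling creates a wait, and the condition in which tissue spends it may matter as saline does to bacteria, or the hour to fat. Slices labelled afloat would reach the glass days after cutting, when they can fail to stick. Healing of the exposed face is one untested explanation. Empty coverslips might then be blamed on age or the label.

Label the organoids whole on the 13th, which reaches cells near the rim. Slice on the 15th, allow only 1–3 hours of recovery, and plate at once. Such large organoids will probably have dead cores, but these are no reason to cut sooner. They tend to drop out, leaving rings that attach and sprout.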